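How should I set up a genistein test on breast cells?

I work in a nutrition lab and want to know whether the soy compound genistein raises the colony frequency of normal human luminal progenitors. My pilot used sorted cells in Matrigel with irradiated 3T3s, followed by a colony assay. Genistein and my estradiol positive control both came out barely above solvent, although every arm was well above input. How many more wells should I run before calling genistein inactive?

Take the 3T3s out of the gels before adding replicates. They push progenitor frequency up on their own, which fits your high solvent value, and can shrink estradiol's approximate doubling to almost nothing. A weaker estrogen could easily be missed.

Seed 50,000 progenitors alone on 50 µL of growth factor-reduced Matrigel per 96-well culture, keeping everything phenol red-free. At that density they should persist. Allow a week in SF7 with 100 µg/mL bovine pituitary extract, then a week without extract in solvent, genistein or 10 nM estradiol, each with and without 500 nM fulvestrant. Use feeders only for the final assay, and compare colonies per epithelial cell plated.

Also deprive spare gels of hormone for 48 hours, treat for 24, and run PGR, GREB1, H19 and ESR1. A sample after seven treatment days may help. PGR tends to respond, but don't abandon cultures merely over flat PGR and TFF1.

Experience varies between labs, and these conditions aren't established for genistein. Check that solvent stays near input and estradiol clearly exceeds it before trusting a negative.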